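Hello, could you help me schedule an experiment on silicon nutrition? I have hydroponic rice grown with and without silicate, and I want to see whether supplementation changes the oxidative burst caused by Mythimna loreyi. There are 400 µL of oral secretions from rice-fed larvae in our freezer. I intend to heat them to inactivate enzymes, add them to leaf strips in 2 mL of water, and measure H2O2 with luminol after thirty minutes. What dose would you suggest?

Use 1:100, but replace the heating with dialysis. These secretions contain something, apparently small, that cuts luminol output even at 1:500. It could flatten the signal in both nutrition groups, and heat probably will not remove it.

On the first day, reserve a little crude material, spin the rest, and measure the supernatant. Leave it overnight in 3.5 kDa tubing in abundant cold water, renewing the bath several times.

On the second day, collect the tubing's contents. Without tissue, compare the light gained from 2 µM H2O2 after five minutes in water and in both preparations at 1:100. Continue dialysis if the cleaned sample gains much less than water, then confirm that it still elicits on spare strips.

For the main run, add 20 µL per 2 mL assay, multiplied by recovered volume over starting volume. Use rested strips and water controls from both groups. Replace the single reading with a baseline and readings at one, three and five hours, and compare calibrated increases. Any silicon effect will concern the retained large molecules.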